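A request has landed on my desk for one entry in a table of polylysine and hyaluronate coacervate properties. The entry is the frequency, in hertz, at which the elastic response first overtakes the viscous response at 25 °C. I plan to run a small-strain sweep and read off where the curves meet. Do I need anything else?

These curves come from oscillating the sample and splitting its stress into a part in step with strain, G′, and a part in step with strain rate, G″. Their meeting point can mislead when it is converted to a slow relaxation time, if a much faster mode has over about a quarter of the slow mode's viscosity. But I am asked only where elasticity takes over, and that is the crossover by definition. I will interpolate log(G′/G″) against log frequency and enter the frequency at which it first rises through zero.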